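Must a cell have made every protein that it carries? In plant roots, some mCherry intended for the endoplasmic reticulum remains loose and spreads into adjoining cells. These fluoresce without needing to express the reporter, so an RNA stain is used to check where expression really ends.

In mixed cultures, natural killer cells take on the CD3 protein of activated T cells that they touch. Selecting by CD3 then puts them in the wrong population, although they should contain little T cell RNA. Both examples show protein moving while the recipient keeps its own identity.

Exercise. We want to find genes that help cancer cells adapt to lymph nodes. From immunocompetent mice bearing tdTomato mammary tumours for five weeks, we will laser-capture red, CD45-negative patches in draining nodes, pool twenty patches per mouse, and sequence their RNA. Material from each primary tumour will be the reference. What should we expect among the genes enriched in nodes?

Solution. Cells are chosen by a protein and then described by their RNA. If the protein is transferable, the recipients' ordinary genes will be attributed to the donor. The tumour stands where the expressing root cell and the T cell stood, and node residents are the recipients. Expect host genes masquerading as adaptations to metastasis.

Which residents matter cannot be deduced from the analogies. It is known that follicular dendritic cells amass tumour-derived tdTomato even in metastasis-free nodes, and that being CD45-negative they meet this selection rule. Their transcripts, such as Cr2 and Cxcl13, may well rank highly.

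Before capturing anything, stain guide sections for CD21/35 and IgD. Avoid red signal that follows CD21/35-bright networks in follicles, and cut out only intact, nucleated cells with reporter-filled cytoplasm, resolving doubtful ones by confocal imaging. Use mice with size-matched primary tumours, and check the captured RNA, which should contain tdTomato transcripts and little Cr2.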